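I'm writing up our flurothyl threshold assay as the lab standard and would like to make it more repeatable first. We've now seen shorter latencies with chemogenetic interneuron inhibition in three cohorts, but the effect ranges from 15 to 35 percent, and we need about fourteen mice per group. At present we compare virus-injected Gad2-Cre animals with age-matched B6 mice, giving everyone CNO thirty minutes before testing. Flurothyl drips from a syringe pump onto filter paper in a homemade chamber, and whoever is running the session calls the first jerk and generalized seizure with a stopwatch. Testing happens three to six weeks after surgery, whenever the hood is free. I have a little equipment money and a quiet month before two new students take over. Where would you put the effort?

I'd fix the control group first. Your groups differ in genotype, breeding source, surgery and viral expression as well as interneuron inhibition. Any of these could shift threshold, so the effect itself needs confirming before this becomes the standard.

1. Randomize Gad2-Cre littermates to Cre-dependent hM4Di or fluorophore-only virus, matched for serotype and titer, balanced by sex, and all given CNO. For validation, add hM4Di animals given vehicle. Inject this week so that you can test within your month.

2. Score from coded video, with the operator blind too. The first jerk is easy to miss, so define both endpoints in writing and make generalized seizure with loss of posture primary. Keep about twenty clips for training the students.

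3. Book the hood for a fixed two-hour slot, and test at four weeks after surgery, give or take a few days. Expression and time of day both matter. Interleave groups, allow an hour of room acclimation, and stagger CNO injections to hold the thirty minutes.

4. Standardize the vapor. Keep your present rate if it works (20 µL per minute of neat flurothyl is a common choice), fix the drip position, use fresh paper for each mouse, and clear and dry the chamber between runs. Log temperature and body weight. Spend the money on a camera, a gasketed chamber and a gastight glass syringe.

Before changing hardware, plot your three cohorts by group, scorer and time since surgery. Wandering control latencies point toward the chamber, scoring or mouse source, while stable controls with a variable effect point toward expression or targeting. Check histology blind, using preset exclusion rules.

Keep fourteen per group until the new cohort gives you a variance estimate, then power for the 15 percent end, with cohort as a blocking factor. Avoid saving mice through a crossover, because repeated flurothyl seizures lower threshold. If the effect disappears against littermates, verify that CNO suppresses the cells before handing the protocol over.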